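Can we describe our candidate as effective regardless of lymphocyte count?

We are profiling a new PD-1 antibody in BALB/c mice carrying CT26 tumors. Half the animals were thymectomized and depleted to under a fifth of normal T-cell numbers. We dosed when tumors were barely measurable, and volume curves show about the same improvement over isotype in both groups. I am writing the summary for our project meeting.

Best answer: You can only claim that for very small tumors, which the remaining T cells may handle easily. Repeat the comparison across starting volumes, including 100–200 mm³. Should larger tumors stop responding even in intact mice, pilot chemoradiotherapy in every group before antibody or isotype. This can bring back the benefit in controls while leaving severely depleted animals without it. The idea rests on limited MC38 evidence, and labs disagree about whether large MC38 tumors need that help, so check it in CT26 and state which settings you tested.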